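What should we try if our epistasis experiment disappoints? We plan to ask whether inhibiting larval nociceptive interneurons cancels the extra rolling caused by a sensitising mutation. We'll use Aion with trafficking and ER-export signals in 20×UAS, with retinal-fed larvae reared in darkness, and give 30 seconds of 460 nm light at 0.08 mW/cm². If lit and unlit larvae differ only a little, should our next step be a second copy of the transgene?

Best answer. Many would blame the dim light, but that exposure is enough for Aion in larvae, because its slowly closing channels accumulate in the open state.

Notice instead that you have an efficiency-enhanced tool at a high dose, and are judging it by the gap between off and on. A small gap can mean that the on state is too weak, but also that the off state is already affected. Improved delivery reduces how much is needed, and excess can disturb function without any trigger, so adding more may shrink the gap further.

Your unlit larvae are the off state. If their nociception is already blunted, there is less rolling for light to remove. You could wrongly decide that the mutation acts through a pathway that bypasses these interneurons.

I would go down in expression. In this circuit, trafficking-enhanced Aion impairs baseline nociception from 20×UAS, while 5×UAS suffices for inhibition. The explanation isn't known. Use a 5×UAS vector such as pUAST-attB at attP2, without Syn21 as a precaution. In both mutant and wild-type backgrounds, compare unlit, retinal-fed larvae with matched parental and no-retinal controls. They should agree within each background, with the mutant's extra rolling intact. If they don't, look for light leaks and lower expression again. Consider a second copy only once the baseline is normal and silencing is still inadequate.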